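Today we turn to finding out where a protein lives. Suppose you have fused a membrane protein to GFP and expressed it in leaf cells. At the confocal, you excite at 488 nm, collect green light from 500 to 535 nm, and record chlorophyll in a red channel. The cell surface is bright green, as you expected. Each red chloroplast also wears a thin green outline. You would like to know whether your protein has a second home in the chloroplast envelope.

Most of you would merge the channels and argue that chlorophyll is red and fills the organelle, so a green outline must be GFP. But chloroplasts also give off their own light in the green channel, and it can form exactly that outline. Sharper images and marker overlap cannot tell you what is emitting.

So identify the emitter. First look at cells without GFP, keeping power, gain and display identical. Then make the decisive measurement, which is fluorescence lifetime in the green channel. Compare the outline with the labeled cell surface and the chloroplast interior. GFP typically gives 2–3 ns, and autofluorescence usually decays faster. If you lack the hardware, unmix spectra using GFP and unlabeled chloroplasts as references.

Next, reimage at wavelengths that favor GFP over background. An outline that vanishes while the surface stays bright, or that lacks GFP's lifetime, counts as autofluorescence. The evidence for this artifact is limited, so measure its brightness yourself. Until the outline proves to be GFP, you report the plasma membrane alone.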